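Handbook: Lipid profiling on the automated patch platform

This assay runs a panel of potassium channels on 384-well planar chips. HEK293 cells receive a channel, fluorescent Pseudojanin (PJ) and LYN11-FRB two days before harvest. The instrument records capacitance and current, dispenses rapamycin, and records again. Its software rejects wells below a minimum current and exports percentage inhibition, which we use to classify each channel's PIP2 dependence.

Compare starting current densities with dead-enzyme wells before accepting the export. PJ is active without rapamycin and, with its anchor, can almost eliminate a current such as KCNQ1/KCNE1 before the chip is loaded. Other channels can be unaffected, and experience differs among laboratories, so check every channel here.

1. Allocate wells to channel only, dead PJ plus anchor, PJ plus anchor, and PJ alone. Include each single-activity variant plus anchor to distinguish PIP2 from PI4P effects.
2. Sort cells by fluorescence and disable the minimum-current filter, while retaining seal criteria. The filter rejects the most affected cells, and sorting stops untransfected cells from passing as suppressed ones.
3. Obtain 10–25 recordings per group without rapamycin, two minutes after whole-cell access. Fixed timing keeps rundown comparable.
4. Divide end-of-pulse and peak tail currents by capacitance. At each voltage, compute basal inhibition = 1 − (mean test density / mean dead-control density). This is the key result, because within-well percentages cannot reveal an earlier loss.
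5. Compare dead-control and PJ-alone wells with channel-only wells to reveal effects of expression and free enzyme. Compare PJ with and without anchor to estimate the anchor's share.
6. Where baselines agree, dispense rapamycin and compare after/before ratios with time-matched dead controls to allow for drift. Where they are reduced, report the deficit, since the ratio covers only surviving current.
7. If too little current remains for an acute test, consider a voltage-sensitive phosphatase. Weaker or shorter PJ expression might also help, provided you recheck baselines.
8. Measure surface and total channel protein, using an export blocker as a positive control, because absent and silent channels look alike electrically. A membrane-bound PIP2 reporter cannot validate the baseline, as it may stay put despite suppression.
9. Describe basal loss as suggesting low apparent PIP2 affinity, because these currents measure neither lipid levels nor binding directly.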